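Someone making a zinc-finger protein would naturally assume that a fluorescent tag and a band of the right size mean a usable preparation. Yet preparations with both often fail to pick out a recognizable DNA motif. Success depends on where the protein was made, and nobody knows why.

A stem cell biologist might equally trust heart valve endothelial cells that stain correctly on the last day of specification. Days later, they can have turned mesenchymal unprompted, probably because two of the specifying factors also encourage that change. In each case, an interim check is taken as a guarantee of something that it never tested.

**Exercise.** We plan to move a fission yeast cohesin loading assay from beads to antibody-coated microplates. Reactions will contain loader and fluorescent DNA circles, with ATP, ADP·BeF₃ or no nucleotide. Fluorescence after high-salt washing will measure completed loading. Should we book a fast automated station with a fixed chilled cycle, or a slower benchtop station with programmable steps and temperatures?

**Solution.** One condition interrupts the pathway, and the readout may not require its final step. Fluorescence in the well corresponds to the band and the stain. DNA entering cohesin's main ring corresponds to motif binding and lasting cell identity. We should therefore suspect too high a score in the analog wells, making hydrolysis look optional.

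Unlike the other cases, this one has a known explanation, and the remedy lies in the washing, with no change to how the material is made. Before hydrolysis, the loader and Smc3 form a channel around DNA. Circles stay through cold salt and linearized DNA leaves, so neither test proves loading.

Book the programmable station. After cold washes, hold one plate for 60 minutes at 32°C in nucleotide-free 500–750 mM NaCl, keeping a duplicate cold, then wash again. On beads, this removes the intermediate while hydrolysis-loaded cohesin stays bound. For plates, confirm that cohesin remains attached and that the analog signal approaches background while the ATP signal persists. Then calculate loading from the warmed plate.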